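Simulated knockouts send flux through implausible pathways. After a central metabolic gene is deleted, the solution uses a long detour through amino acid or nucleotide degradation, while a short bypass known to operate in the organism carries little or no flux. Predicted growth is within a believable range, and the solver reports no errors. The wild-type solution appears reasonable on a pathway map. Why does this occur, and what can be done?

Most likely, nothing in the objective favours the short route. Plain FBA ignores enzyme cost and regulation, so a long detour wins if it gives equal or slightly better growth. MOMA penalizes change from the wild type, and its quadratic form can prefer many small adjustments to one large increase through a quiet bypass.

To separate the causes, maximize mutant growth by FBA, then repeat with the detour blocked.

- If growth is unchanged and the bypass takes over, the routes are tied. Use parsimonious FBA and report flux variability ranges.
- If growth falls slightly, the detour has a yield advantage, often in ATP or redox balance. Check its cofactors and reaction directions, then cap it using expression data or enzyme constraints.
- If growth collapses or another detour appears, maximize flux through the bypass itself. Little or no flux suggests a wrong bound, a missing transporter or a gene rule that disables it with your knockout.
- If only MOMA takes the detour, use a parsimonious wild-type reference and compare linear MOMA or ROOM.

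In parsimonious FBA and both MOMA forms, a bypass written with small coefficients needs more flux and looks expensive. Multiply its coefficients by ten, dividing its bounds and reference fluxes by ten. If the route switches, replace fluxes in the objective with metabolite turnovers (each metabolite's total production), which are independent of scaling.

Also close all uptakes, set the maintenance lower bound to zero and maximize ATP hydrolysis. Anything above zero reveals an energy-generating cycle, which needs fixing first.

If the detour persists, constrain the mutant with measured uptake and secretion rates, and close degradation pathways known to be repressed in your medium, in both parent and mutant.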